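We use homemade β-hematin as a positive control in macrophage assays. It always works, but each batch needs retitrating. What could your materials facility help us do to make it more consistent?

The most useful thing we could do is compare a few of your batches to find out which physical property tracks their potency. My first suspect is crystal size and aggregation. Fast acid addition, poor stirring and overheating favor clumped nanocrystals, which can stimulate mouse macrophages more per microgram than parasite-sized crystals, probably through greater surface area.

Send about 10 mg each of three or four batches, including your strongest and weakest, with their titration curves and preparation notes. I'd suggest:

- SEM to compare crystal size and shape. Aim for uniform crystals of 0.8 to 1 µm by adding acid dropwise over 20 minutes with stirring, to about pH 4, then holding unstirred at 70 °C for 18 hours.
- FTIR and powder diffraction to confirm β-hematin and reveal leftover hemin or salts, which call for more thorough bicarbonate and water washes. Nanocrystals pass FTIR but give broad diffraction peaks.
- DLS on suspensions prepared as you use them, as a rough comparison of clumping, to help you settle on a fixed sonication routine.

In your own lab, dose by heme content rather than weight, and test each batch for endotoxin with a spike recovery control. If the batches look alike to us, endotoxin or variation in the cells becomes the likelier explanation.

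The biggest saving may come from making one large batch, or pooling good ones, and having us characterize it once. Titrate it, store single-use aliquots and keep some as a reference, so that future lots need only a size check and a short side-by-side assay.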